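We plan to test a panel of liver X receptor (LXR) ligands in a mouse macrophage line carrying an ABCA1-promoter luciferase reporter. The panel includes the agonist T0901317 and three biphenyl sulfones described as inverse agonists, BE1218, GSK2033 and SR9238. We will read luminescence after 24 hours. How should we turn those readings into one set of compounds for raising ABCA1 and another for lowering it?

A reporter reading reflects the promoter's basal activity plus whatever change the ligand causes in those cells and that medium. Write it as L = V + Δ, where V is the vehicle reading. Since V is above zero, Δ can take either sign.

A shared name or scaffold does not fix that sign. In CCF-STTG1 astrocytoma cells with charcoal-stripped serum, BE1218 partially activates an ABCA1 reporter, whereas GSK2033 and SR9238 suppress it. Averaging the three would set a positive Δ against two negative ones. Whether mouse macrophages divide them the same way is unproven, so each needs its own estimate.

Subtracting vehicle isolates the change, L − V. To remove the arbitrary light units, divide by the change at the T0901317 maximum, T:

Response = 100 × (L − V)/(T − V).

Vehicle now scores 0 and the reference agonist scores 100. Provided T exceeds V, the sign survives scaling. Supposing V is 200 and T is 1,200, a reading of 500 scores +30 and a reading of 100 scores −10. The procedure follows from this.

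1. Run a concentration-response curve for each ligand in the macrophages, using your intended medium. Positive plateaus below 100 indicate partial agonists, and negative values indicate suppressors. Suppression alone does not prove inverse agonism.
2. For support, measure recruitment of the coactivator SRC1 to each LXR isoform by TR-FRET, paying most attention to LXRβ. Take efficacy from cells, because full recruitment can accompany partial induction.
3. Retest non-recruiters at LXRβ against 3 µM 24-hydroxycholesterol to reveal antagonism.
4. Because the reporter only stands in for the gene, treat triplicate wells for 24 hours with vehicle, T0901317 and each ligand at its working concentration. Measure endogenous Abca1 mRNA and viability.

If T0901317 induces the transcript and the cells remain viable, assign each ligand by the direction in which it moves that transcript.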